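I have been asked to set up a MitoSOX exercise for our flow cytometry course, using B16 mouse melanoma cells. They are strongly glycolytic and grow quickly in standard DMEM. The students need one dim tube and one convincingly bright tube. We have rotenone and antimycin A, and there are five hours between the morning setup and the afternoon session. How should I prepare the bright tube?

If I simply spike the flask, both tubes may look dim. Glucose can mask the superoxide response of glycolytic cancer cells, even to high inhibitor doses. I'll rinse twice with PBS and give 0.5 µM rotenone plus 100 µM antimycin A in glucose-free DMEM with dialyzed serum for those five hours. The combination should give a large rise that neither starvation nor inhibitors give alone. Experience differs between labs, so before class I'll rehearse with vehicle and inhibitors, each with and without glucose, and compare live-cell medians.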